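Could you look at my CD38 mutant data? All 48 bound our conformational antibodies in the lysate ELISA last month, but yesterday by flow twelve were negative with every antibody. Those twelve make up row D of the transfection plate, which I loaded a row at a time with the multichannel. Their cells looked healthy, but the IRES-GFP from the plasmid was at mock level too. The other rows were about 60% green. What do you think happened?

Row D most likely missed its transfection mix, through a skipped or faulty multichannel stroke. IRES-GFP is translated separately from CD38, so misfolded mutants should still give green cells, and all twelve bound your antibodies last month. Treat them as untested.

- If you still have the mix plate, look for leftover liquid in row D.
- Retransfect those twelve with fresh complexes in different positions, alongside wild type, mock and a mutant that worked. Check GFP at 24 hours before staining.
- If they stay dark, check the concentration and integrity of those DNAs, especially if they were prepared together, and reprep them.
- If they turn green but remain antibody-negative, compare intact and permeabilized staining to test for intracellular retention.

The other 36 results are usable.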